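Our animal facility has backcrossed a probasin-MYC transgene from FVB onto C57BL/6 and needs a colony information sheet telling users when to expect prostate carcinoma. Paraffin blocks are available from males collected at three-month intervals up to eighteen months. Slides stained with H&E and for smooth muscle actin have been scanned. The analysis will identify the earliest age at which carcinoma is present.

Adjacent sections will be stained for p63, and carcinoma will be recorded only where infiltrating glands lack basal cells at two levels while benign glands stain. Muscle loss alone could date onset too early, since MYC-driven cribriform lesions often lose their sheath while still confined and retaining basal cells. Buds extending from them into stroma will be listed separately as apparent microinvasion, even with nuclei blander than intraepithelial neoplasia. Because these criteria come from FVB descriptions, initial C57BL/6 cases will be read with and without p63 to check that they transfer.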